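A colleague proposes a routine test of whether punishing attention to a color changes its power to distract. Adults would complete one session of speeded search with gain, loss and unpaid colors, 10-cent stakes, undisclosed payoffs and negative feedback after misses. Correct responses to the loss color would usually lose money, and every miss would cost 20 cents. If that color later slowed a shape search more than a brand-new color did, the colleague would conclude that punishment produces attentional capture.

That conclusion would not follow. With a 20-cent fine for missing, finding the loss color saves at least 10 cents, so the schedule rewards attending. The new color is also a poor baseline, because any former target can distract.

Remove the fine and retain the negative feedback. In single-session color search at these stakes, accuracy on the loss color fades late but averages roughly two-thirds even when misses are free. That color subsequently slows search no more than a trained neutral one, whereas a gain color adds some 15 to 20 ms. Use the trained unpaid color as the baseline.

On each training trial, present the color with the lowest tally of correct responses, choosing randomly among ties. The tallies will finish within one of each other.

Pilot the complete training, inspecting accuracy and timeouts for every person, block and color. Then ask which color lost money and whether anyone deliberately ignored it, because weak learning is one possible reason for absent capture. Strengthen training if neither behavior nor answers show learning. If either does and people are still responding, proceed.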